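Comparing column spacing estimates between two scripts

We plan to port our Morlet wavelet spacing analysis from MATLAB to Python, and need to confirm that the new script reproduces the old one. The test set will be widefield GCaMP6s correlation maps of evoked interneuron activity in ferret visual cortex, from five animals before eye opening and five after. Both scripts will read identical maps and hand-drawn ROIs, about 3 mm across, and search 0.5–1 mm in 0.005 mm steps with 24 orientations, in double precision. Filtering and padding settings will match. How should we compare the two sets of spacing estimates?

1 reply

Because both scripts receive the same numbers and perform a deterministic calculation, the useful question is whether they could agree while the port is faulty, or disagree while it is correct.

False agreement would be easiest if the estimates piled up at a search limit, since two different calculations could then both return 1 mm. Modular activity in ferret visual cortex generally repeats at somewhat under a millimetre, however, so your range should give mostly interior peaks. A 3 mm ROI holds only a few cycles, and edge effects may bias the spacing, but with identical masks, filtering and padding that bias should be reproduced too. For a port, exercising the edges is useful.

The younger animals may have weaker or less regular evoked patterns, giving broader wavelet peaks. Could rounding then push the scripts to different answers? In double precision, differences between numerical libraries are many orders of magnitude smaller than the usual response difference between neighbouring 0.005 mm steps. An almost perfect tie would be needed, so this should be very rare. Having only five animals per age is no obstacle either, because you are making no inference about a population, and each map tests the calculation directly.

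Pair the outputs map by map, subtract the MATLAB value from the Python value, and report the largest absolute difference and the fraction that match, with a plot of difference against spacing. Do this before averaging by animal or age. Values selected from the search grid should land on the same step, while averaged or interpolated values should agree to a tight numerical tolerance, say a millionth of a millimetre. A correlation or a nonsignificant paired test would be too forgiving, as even a recurring one-step discrepancy indicates an implementation difference. If the ten animals' maps meet that standard, you can confidently switch to the Python script.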